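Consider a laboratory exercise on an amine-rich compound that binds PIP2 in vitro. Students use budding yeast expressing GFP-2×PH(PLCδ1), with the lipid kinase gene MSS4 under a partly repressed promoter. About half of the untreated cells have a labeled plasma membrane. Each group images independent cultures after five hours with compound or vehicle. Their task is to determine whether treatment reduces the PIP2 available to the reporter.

Compare treated and vehicle cultures directly, using the strain as it is. Score over 100 cells per condition in each of at least three experiments. Subtract the treated percentage of labeled cells from the vehicle percentage, and report the mean difference with its confidence interval.

This comparison can mislead when cells have normal PIP2 levels. The reporter may then stay on the membrane despite an active binder, probably because it outcompetes the compound. Such cells first need their PIP2 lowered partway, for example with myristoylated PI3K p110α.

Here, however, the enzyme that makes PIP2 is already partly repressed, and baseline labeling is intermediate. There is room to see a further decline. Adding an enzyme that consumes PIP2 could erase the remaining signal.

Keep repression and imaging settings identical across conditions, and tally membrane spots separately. A reproducible drop supports reduced PIP2 availability, while an unchanged percentage means that no reduction was detected at that dose and time. Attributing a drop to sequestration rather than depletion requires measuring total PIP2.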